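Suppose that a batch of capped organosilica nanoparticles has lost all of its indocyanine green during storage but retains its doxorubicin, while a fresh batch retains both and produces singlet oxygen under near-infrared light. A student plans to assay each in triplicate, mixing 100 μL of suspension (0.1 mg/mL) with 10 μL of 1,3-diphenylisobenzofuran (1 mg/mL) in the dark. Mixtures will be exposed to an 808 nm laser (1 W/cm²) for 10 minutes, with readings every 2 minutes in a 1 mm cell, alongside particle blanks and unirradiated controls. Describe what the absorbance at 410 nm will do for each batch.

Absorbance at 410 nm follows intact diphenylisobenzofuran, which singlet oxygen converts to a product that barely absorbs there. The mixture contains about 0.34 mM probe, giving a starting absorbance of roughly 0.7 to 0.8 in a 1 mm cell. Doxorubicin and particle scattering add a background that the blanks remove.

The probe is light-sensitive, so direct laser bleaching deserves consideration. However, bleaching requires absorption, and the probe absorbs in the violet and blue, with essentially none at 808 nm. A continuous beam at 1 W/cm² is far too weak for appreciable two-photon excitation. Doxorubicin absorbs near 480 nm and is likewise not excited, so it cannot replace indocyanine green as the sensitiser. Without that dye, laser heating should also be slight.

Stray room light, or precipitation of this poorly water-soluble probe in an aqueous mixture, could lower the signal without any laser-driven chemistry. Either would appear in the unirradiated controls, and dark handling should keep the former small.

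The fresh batch should therefore show a progressive fall at 410 nm over the ten minutes, probably slowing as probe and oxygen are consumed and the indocyanine green bleaches. The stored batch should stay essentially flat, matching its unirradiated control apart from minor drift, because it contains nothing that appreciably absorbs 808 nm light to generate singlet oxygen.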